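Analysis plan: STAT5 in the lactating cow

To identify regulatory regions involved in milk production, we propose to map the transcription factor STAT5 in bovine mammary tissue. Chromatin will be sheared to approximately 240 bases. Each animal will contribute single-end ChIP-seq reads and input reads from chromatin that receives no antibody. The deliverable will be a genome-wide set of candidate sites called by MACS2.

The input's effect will be measured before we accept any list. For the receptor FXR, input expands MACS2's output about eightfold in one human liver dataset at a 0.05 cutoff. That figure cannot be assumed for cattle, but a similar expansion could leave our set dominated by doubtful sites.

Each sample will be called with and without input, using `--nomodel --extsize 240 -q 0.05` and the same bovine effective genome size. Known artifact regions will be excluded. We will compare locations, since even a shorter list can contain new peaks.

Where input adds little, it will be retained. Where it adds much, we will review its depth and compare STAT5 motif frequency in the additions with that in random regions matched for length and base composition. Clear enrichment will again favor retention.

Mostly flat, motif-poor additions will prompt us first to try a better control, or the no-control list screened for matching input pileups. We will adopt the alternative if it preserves established targets, including the casein genes, and improves motif enrichment and peak shape.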